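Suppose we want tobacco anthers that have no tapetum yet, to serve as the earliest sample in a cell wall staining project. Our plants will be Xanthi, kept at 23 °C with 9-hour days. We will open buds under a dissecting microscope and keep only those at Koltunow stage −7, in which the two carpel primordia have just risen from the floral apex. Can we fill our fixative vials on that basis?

Now, we are looking at one organ to learn about another, so think about where that goes wrong. In Xanthi at this temperature and day length, the carpels stay unfused while the anthers travel all the way from stage −7 to stage −5. Late in that stretch, when the carpel tips are close but still separate, the anthers already have sporogenous cells and an inner tapetum. That layer can arrive about two days ahead of fusion. If our rule were to keep any bud with an open pistil, we would let in the very tissue we meant to exclude, and we would have to section the anthers to sort things out.

But look at which buds we are keeping. Their carpel primordia have only just risen. The tips have a good deal of growing to do before they approach each other, and the anthers are themselves at stage −7, with no tapetum. Our whole collection comes before the troublesome interval.

So the answer is yes. Pick the buds by their newly raised primordia and fix them as planned.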